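A hatched scabies egg can leave a shell shaped like a tiny boat. Someone searching a skin scraping for whole mites, whole eggs and droppings may dismiss it as debris and record a negative. The remedy is to give fragments their own categories and show readers examples, because observers overlook forms they were never taught.

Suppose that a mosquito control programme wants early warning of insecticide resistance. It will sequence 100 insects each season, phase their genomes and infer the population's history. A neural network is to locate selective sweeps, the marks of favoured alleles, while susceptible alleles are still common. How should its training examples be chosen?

The target here also comes in stages, and a reader schooled on one may misfile the rest. The network is the microscopist, and the customary examples, all completed sweeps or their flanks or neutral DNA, are the short checklist. Early warning depends on the stage left out.

Trained that way, a network can label most partial hard sweeps, those from a single new mutation, as merely linked to selection nearby, even when perfectly centred. Few are called soft, the type involving several genetic backgrounds. They probably mimic the edges of completed sweeps.

Train nine classes: the usual five, plus partial hard, partial soft and a linked counterpart for each. Start with 2,000 simulations per class, stopping partial sweeps at frequencies of 0.20–0.99. Since laboratories report mixed experiences, compare both designs on held-out simulations, checking that most partial hard sweeps are now caught and the original classes barely suffer.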